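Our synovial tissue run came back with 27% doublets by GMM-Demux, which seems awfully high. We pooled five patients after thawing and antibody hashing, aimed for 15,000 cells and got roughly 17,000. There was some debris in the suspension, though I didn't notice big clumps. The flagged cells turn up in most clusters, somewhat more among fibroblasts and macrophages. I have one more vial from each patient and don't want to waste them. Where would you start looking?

I'd start with the hashtag counts in the flagged cells, because I suspect background is inflating that figure. At 17,000 cells, Next GEM should give about 14% doublets, or 11% counting only those that mix patients. GEM-X gives about half that, so loading alone doesn't explain 27%.

The likeliest cause is debris and dying cells carrying antibody between samples, helped by Fc binding on macrophages and generally sticky large cells. GMM-Demux can mistake that raised background for a second label. Deep tag sequencing can also make it overcall, though this is less certain with antibody tags, so if you have thousands of tag counts per cell, downsample and see whether the rate falls. Next come small aggregates formed after pooling, which you wouldn't necessarily notice. A single poorly separated or contaminated tag is also worth checking, and would appear in most of the flagged pairs.

Since you have five patients, the decisive test is to run souporcell, or cellsnp-lite with Vireo, on your existing BAM. Flagged cells with one genotype, one dominant tag and normal RNA counts for their cell type are miscalled singlets. Mixed genotypes with higher counts indicate real doublets. Match the genotype groups to patients using the clean hashtag singlets, keep the rescued cells, and run scDblFinder for same-patient doublets. If ambient RNA leaves many genotypes ambiguous, try deMULTIplex2 or demuxmix on the tags and keep the concordant calls, checking that doublets don't fall well below expectation or unassigned cells pile up. You may recover enough to leave the vials frozen.

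If you do repeat, rehearse on spare tissue first. Thaw into warm medium with DNase I, wash it out thoroughly, and use human Fc block for ten minutes before staining with titrated hashtags. Wash three times, then sort live single cells through a 100 micron nozzle, or use magnetic dead cell removal if sorting is too harsh. Strain, pool just before loading, and split across two lanes of 8,000 to 10,000 cells.

If genotyping works well on this run, I'd skip hashing next time. You'll save cells and handling time, and the genotypes from this run will identify each patient.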